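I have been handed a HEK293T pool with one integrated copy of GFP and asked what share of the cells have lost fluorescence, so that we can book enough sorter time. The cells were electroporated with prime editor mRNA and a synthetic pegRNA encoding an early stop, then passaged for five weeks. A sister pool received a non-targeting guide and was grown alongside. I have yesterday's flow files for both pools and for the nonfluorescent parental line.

Can I take the dark cells at face value? I would hesitate two or three days after transfection, especially with a plasmid reporter. At that stage, a targeted nickase can depress protein without writing anything, even while mRNA holds steady, so comparison with a non-targeting guide tends to exaggerate editing. I would then run the same pegRNA with a nickase lacking reverse transcriptase and get the efficiency by sequencing.

These cells, however, received RNA five weeks ago. That RNA and the editor made from it have long since been degraded or diluted away. Nothing is still targeting GFP, so a nickase group would have no ongoing suppression to measure. The ordinary comparison answers the question.

I will gate on live single cells, set the GFP-negative boundary with the parental line, and apply it to both pools. The sister pool will show how many cells go dark anyway. I will report both percentages and book the sorter using the dark fraction of the treated pool.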